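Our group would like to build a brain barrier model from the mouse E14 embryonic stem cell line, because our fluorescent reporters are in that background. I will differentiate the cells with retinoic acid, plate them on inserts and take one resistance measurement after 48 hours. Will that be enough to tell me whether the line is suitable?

No, because you could reject a line that is still tightening. Mouse ESC-D3 cells on one retinoic acid protocol are below half their plateau on day 3 and reach about 400 Ω·cm² around day 7. E14 may differ.

Coat with collagen IV/fibronectin, which gives ESC-D3 roughly twice the resistance of laminin-511. Read at least three inserts daily through day 11, subtracting a coated blank, and test fluorescein on sister inserts on days 2 and 7. Keep 48 hours only if resistance peaks above 300 Ω·cm² by then with little leakage. If it passes 300 later as leakage falls, assay on that plateau.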